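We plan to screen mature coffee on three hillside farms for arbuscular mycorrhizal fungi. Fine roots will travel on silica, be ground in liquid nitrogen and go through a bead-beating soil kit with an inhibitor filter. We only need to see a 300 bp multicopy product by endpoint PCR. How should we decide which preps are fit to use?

Best answer: Most people would worry about beads shearing the DNA, but a 300 bp target tolerates considerable breakage.

Think instead about setting a pass mark before the real assay. Marks learned from familiar material tend to fail good specimens of an unfamiliar kind. In computer searches for drug pockets, a score cutoff from soluble proteins discards many real pockets in membrane receptors, probably partly because competing sites draw off the simulated probes.

Your inherited mark would be the textbook absorbance ratios, and it would make working preps look like failed extractions. Although the evidence is slim, coffee-root DNA from such kits amplifies with A260/280 around 1.1 and A260/230 around 0.3. CTAB preps with somewhat better numbers can fail, so a lower cutoff is no solution.

Keep the kit and judge by amplification. Dilute to 20 ng/µL according to the reading, which works despite probably overstating the DNA. Run 2 µL in 25 µL with AMV4.5NF and AMDGR for 35 cycles, annealing at 58 °C. Use any prep giving a distinct band of the right size while the no-template control stays empty.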